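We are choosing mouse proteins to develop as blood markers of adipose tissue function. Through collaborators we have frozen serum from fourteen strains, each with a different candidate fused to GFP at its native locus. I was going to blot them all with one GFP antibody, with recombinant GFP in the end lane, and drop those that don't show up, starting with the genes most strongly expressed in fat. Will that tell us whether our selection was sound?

Hold off on dropping anything. Recombinant GFP tests your antibody, but it never has to survive secretion and processing attached to another protein. Real circulating fusions can go unseen half the time or more. Support for that number is thin and comes from flies, so calibrate your serum blots as follows.

1. Request identically prepared serum from five or more strains with similar tags on known serum proteins. Match the candidates' spread of concentration, size and processing, since abundant proteins alone will probably exaggerate sensitivity.
2. Run these with your candidates, untagged serum and serum from an intracellular GFP strain. Accept repeatable bands at fusion size, absent from untagged serum and above leakage.
3. Calculate s = k/n, where k known proteins appear out of all n tested. Your estimated miss rate is 1 − s.
4. Judge your selection against 14 × s detections. Landing near it fits a sound selection, while landing far below suggests poor candidates or easier controls.

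Strong expression in fat does not make an empty lane decisive. Absence gains weight when nearly all of a well-matched panel appears. Otherwise, try enrichment on the markers you value most.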